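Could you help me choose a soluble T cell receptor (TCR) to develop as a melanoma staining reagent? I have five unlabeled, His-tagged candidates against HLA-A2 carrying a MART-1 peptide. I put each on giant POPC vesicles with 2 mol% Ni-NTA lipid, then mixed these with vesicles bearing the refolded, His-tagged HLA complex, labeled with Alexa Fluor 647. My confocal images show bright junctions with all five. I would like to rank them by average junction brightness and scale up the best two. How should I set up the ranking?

Hold off on ranking until you know what the HLA does alone. Refolded, labeled class I complexes can stick Ni-NTA vesicles together and gather at the junction without any TCR. Your averages may include HLA–HLA pairs, so even an inactive candidate could look worth scaling up.

1. Image the HLA vesicles by themselves at your screening load. This is the most important step. If you need a starting recipe, incubate 1.25–2.5 pmol protein with roughly 1.6 µg lipid in 200 µl for 30 minutes. Check each TCR alone for adhesion too.
2. Run CD58 alone as a negative control, and CD2 vesicles with CD58 vesicles as a positive control. An even CD58 coat cannot vouch for HLA, because self-binding depends on the protein.
3. Subtract background and calculate R = I(contact) / [I(free A) + I(free B)], using mean intensities at the junction and on each vesicle's free membrane. Two equal coats that merely overlap look twice as bright and give R = 1. Confirm that a lipid dye stays near 1.
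4. Repeat the mixtures with a distinct lipid dye in the TCR vesicles. Score HLA–HLA and HLA–TCR junctions separately.
5. Rank candidates using only the HLA–TCR junctions, at matched loading, comparing means across at least three preparations. Report the HLA-only baseline beside them. A candidate whose sample brightens only at HLA–HLA junctions has shown no binding.
6. Test the leaders against a weaker peptide on HLA-A2. Confirm recognition in cells expressing each TCR, for example by ZAP70 recruitment. Record existing patches before adding cells, and dilute the vesicles if you need even coats. Divide each cell contact's intensity by that vesicle's free-membrane intensity, excluding junctions with other vesicles.

Keep the HLA batch even if it self-binds, since it can still be recognized specifically. The evidence for self-binding comes from one laboratory, and its cause is unsettled. If that matters for your reagent, compare freshly size-excluded and mostly unlabeled HLA, and titrate its density.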